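A hungry nematode soaked in the odorant butanone learns to lose its liking for the smell. Briefly silence neurons called AIA and it learns anyway, yet silence them along with several others and learning nearly disappears. The others probably stand in for AIA, although incomplete silencing hasn't been excluded.

Malaria parasites offer a firmer example. The drug fosmidomycin shuts down their manufacture of certain vital lipids, but they can collect a substitute from human plasma, so the drug seems less potent. The biology is unrelated, but in each case a backup can make a successful intervention look like a failure.

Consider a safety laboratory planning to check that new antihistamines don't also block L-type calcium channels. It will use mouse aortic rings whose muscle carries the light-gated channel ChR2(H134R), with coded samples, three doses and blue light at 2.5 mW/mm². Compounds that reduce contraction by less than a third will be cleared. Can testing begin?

Like learning or growth, contraction says nothing about how it was achieved. The L-type channel is the component being interrupted, and the backup appears to be ChR2, which in bright light probably supplies enough calcium unaided. At this intensity the aorta keeps most of its force even with its L-type channels completely blocked. A compound with exactly the feared side effect would be cleared. As a separate complication, minutes of such light make the cells more alkaline.

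Testing should wait for two curves of force against light, one without drug and one in a saturating blocker, 1 µM nifedipine. Each should span 0.01 to 7 mW/mm², allowing seven minutes per exposure. The laboratory should then work where nifedipine removes at least 95% of contraction, probably near 0.05 mW/mm², and accept about a third of maximal force. Every run should include a nifedipine ring, and if that ring contracts substantially, the light must come down further.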